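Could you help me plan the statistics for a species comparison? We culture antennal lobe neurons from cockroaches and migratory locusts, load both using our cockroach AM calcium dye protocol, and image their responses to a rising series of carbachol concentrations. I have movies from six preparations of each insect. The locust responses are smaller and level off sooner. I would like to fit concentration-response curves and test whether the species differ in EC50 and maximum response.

Before fitting anything, establish that the locust cells held working dye. In culture, they rapidly move several common AM indicators into compartments and export them. Trapped dye does not follow cytosolic calcium, and continuing loss would most affect your highest concentrations because they came last. That could produce your low, early plateau. Detrending cannot repair it, so you may need new recordings.

1. Try Cal-520 AM. After a 10-minute wash in L15 containing 10 mM HEPES (pH 7.3), incubate with 8 µM dye in the same medium at 30 °C for 90 minutes.

2. Pilot it beside your present dye for a whole session in both species. Puncta suggest sequestration, and dimming in fields kept dark suggests loss. The reported failures are one laboratory's qualitative observations, so your dye may pass.

3. Give 5 µM calcimycin early to some dishes and late to others. This ionophore needs no receptors, so a feeble response implicates the indicator. If late responses are weaker, revise the loading or record for less time. Proceed with one dye that passes in both insects.

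4. Perfuse continuously under dim 475 nm light, taking 500 ms exposures every 2 seconds with 4 × 4 binning. Collect 10 minutes of baseline to reveal spontaneous transients.

5. Confirm that repeated 1-minute pulses of 10 µM carbachol, with 9-minute washouts, give similar peaks and full recovery. Then run your concentrations in varied order, within the validated session length, ending with calcimycin.

6. Subtract background from every frame and compute ΔF/F = (F − F₀)/F₀, using the pretreatment baseline as F₀. Each response is 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Inspect cells above about 110% for damage.

7. Fit a Hill curve for each preparation, then compare log EC50 and maximum between species with preparations as replicates.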